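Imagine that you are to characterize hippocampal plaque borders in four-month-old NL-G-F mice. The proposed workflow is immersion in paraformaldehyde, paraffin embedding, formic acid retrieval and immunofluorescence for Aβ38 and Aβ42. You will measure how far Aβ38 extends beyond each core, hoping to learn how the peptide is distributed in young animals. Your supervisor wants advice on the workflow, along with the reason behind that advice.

**1. What should you change?**

Fix one hemisphere per mouse in paraformaldehyde and the other in Bouin's, then process, stain and image them identically. Paraformaldehyde yields Aβ38 halos and Bouin's yields compact plaques, so either alone conceals the dependence.

**2. Why do they differ?**

The cause is unknown. Paraformaldehyde may let Aβ spread, or acidic Bouin's may extract, compact or mask a real halo.

**3. What should you report?**

If the hemispheres differ, report border width as fixative-dependent. Compare groups within one fixative, and call neither appearance native without independent evidence.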